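Dear Tomas,

Two degrees make a surprising difference to a fruit fly's salivary gland. A heat-activated gene can send its nuclei into DNA replication together after a 35 °C pulse, whereas the customary 37 °C scatters their timing, probably because they recover unevenly.

Biochemists can overdo things too. They burst bacteria with ultrasound to collect the protein-making machinery, but excessive energy gives a weaker extract, possibly by freeing interfering nucleic acids. Each treatment is necessary, and each does harm when too intense.

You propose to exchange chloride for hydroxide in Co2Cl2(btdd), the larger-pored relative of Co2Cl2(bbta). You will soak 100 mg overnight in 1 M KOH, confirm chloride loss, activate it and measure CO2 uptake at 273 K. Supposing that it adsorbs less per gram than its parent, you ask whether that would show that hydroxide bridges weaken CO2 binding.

Strong base is your equivalent of the hotter pulse or the longer sonication, although the chemistry is unrelated. With the bbta framework, KOH can make significant Co(OH)2, probably by prising cobalt from the linker. Labs' results are mixed even there, so for btdd I only suspect it. If it happens, you would be weighing nonporous solid as sorbent and blaming the bridges for the shortfall.

Before concluding anything, try the weak-base exchange that works for bbta. Soak 20 mg in 20 mL of 1 M aqueous ammonia for 24 hours at room temperature, repeat twice with fresh solution, and wash with water for three days. Start small, as ammonia may dissolve cobalt from a different framework. Compare both products by diffraction, chlorine content and CHN analysis, and interpret the uptake only for a sample that is fully exchanged and shows no sign of Co(OH)2.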